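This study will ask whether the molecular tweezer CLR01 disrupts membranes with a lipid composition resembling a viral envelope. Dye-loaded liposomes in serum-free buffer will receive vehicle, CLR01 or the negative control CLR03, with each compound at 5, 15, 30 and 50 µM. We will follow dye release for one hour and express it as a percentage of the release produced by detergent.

Matching the control at every dose is standard, but it fails in serum-free human fibroblasts, where CLR03 lowers metabolic viability within a day above about 17 µM although 50 µM CLR01 is tolerated. There, one matches doses only through 15 µM, compares higher CLR01 doses with vehicle and measures viability alongside.

Our wells contain only liposomes, so lost viability cannot affect dye release. We will therefore subtract vehicle leakage from every reading and test specificity by comparing CLR01 with CLR03 at all four concentrations, including 50 µM.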